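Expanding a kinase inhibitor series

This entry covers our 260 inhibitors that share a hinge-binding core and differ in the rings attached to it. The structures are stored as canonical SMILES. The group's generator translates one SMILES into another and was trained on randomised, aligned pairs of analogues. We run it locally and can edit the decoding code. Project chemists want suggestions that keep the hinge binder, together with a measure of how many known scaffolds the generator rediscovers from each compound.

Rewrite the stored strings before submitting them. This kind of model appears to copy the start of its input and edit the end, probably because aligned training pairs often open identically. Canonical strings frequently start in a substituent, which protects that group and exposes the hinge binder.

1. **Match a core query to every inhibitor.** You need the atom indices to follow the core through reordering.
2. **Make many spellings of each molecule.** Shuffle with RDKit's RenumberAtoms and write with canonical=False, so that traversal varies.
3. **Select one spelling that opens with the core.** Compare the match in the renumbered molecule with _smilesAtomOutputOrder. Merely rooting at a core atom lets the string wander into a side ring. If branches always interrupt, take the string that finishes the core earliest. This step supplies most of the benefit and may multiply sampled recall severalfold.
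4. **Give the decoder the opening core tokens as already generated.** This adds a smaller gain without retraining. Make sure they neither fix a substituent nor close a site you want varied. Skip this if core changes become acceptable.
5. **Use multinomial sampling at temperature 1.2.** Drop partial strings that cannot become valid. Request thousands of outputs per inhibitor, since a few hundred will miss reachable scaffolds.
6. **Score Bemis–Murcko scaffolds.** Recall is distinct known scaffolds recovered divided by scaffolds known, with the input's own excluded from both so that copies do not count. Average across inputs and list pooled recovery separately.
7. **Pilot before running all 260.** The supporting evidence is narrow and the explanation is inferred. On a few inhibitors, compare canonical, randomly rooted, core-first and forced-prefix inputs under sampling and beam search at the real budget. Proceed if core retention and recall both improve.

Do not reuse this procedure with a generator trained only on canonical SMILES, where it can reduce recall.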